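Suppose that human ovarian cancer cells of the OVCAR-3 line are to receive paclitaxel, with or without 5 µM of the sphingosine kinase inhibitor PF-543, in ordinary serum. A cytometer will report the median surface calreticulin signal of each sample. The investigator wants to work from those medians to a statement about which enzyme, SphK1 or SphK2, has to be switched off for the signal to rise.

Define E(c) as the signal with paclitaxel plus inhibitor at concentration c, divided by the signal with paclitaxel alone in the same medium.

At 5 µM, both enzymes are inhibited. Hence E exceeds 1 whether the rise requires blocking SphK1, SphK2 or both, and the explanations are indistinguishable.

At 100 nM, inhibition is selective for SphK1, so E above 1 suggests that SphK1 suffices. For DLD-1 colorectal cells given ABT-263 and AZD-5991 in delipidated serum, E at this dose is about 1.4. Should the ovarian cells be alike, a claim that both enzymes are required would be wrong.

That value comes from lipid-depleted medium and leaves the role of serum undecided. Therefore measure E at 100 nM in matched 5% ordinary and delipidated sera after 20–24 hours, using similar, submaximal paclitaxel responses, paclitaxel-free controls and 5 µM as a positive control.

Lastly, an absent enzyme cannot be inhibited further. Knock down each isoform in a serum where 100 nM works, and choose the one whose loss raises the paclitaxel signal while pulling E toward 1.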